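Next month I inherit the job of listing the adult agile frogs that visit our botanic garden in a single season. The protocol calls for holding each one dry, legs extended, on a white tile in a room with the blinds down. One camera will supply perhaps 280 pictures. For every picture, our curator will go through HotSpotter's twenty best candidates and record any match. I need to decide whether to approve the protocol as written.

My main worry would be entering one frog under two names. That happens when its earlier picture sits lower in the results than anyone looks. With dry handling, somewhere between a twentieth and a fifth of true matches are not ranked first. If we stopped at the top suggestion, I would ask for the frogs to be held underwater, which nearly always puts the right one there.

But the curator will be going through twenty every time. Careful dry photographs already place about nineteen in twenty true matches within the first ten, and our review goes ten further. A returning frog that comes up third or ninth will still get its old name. Submerging would mostly reorder pictures that the curator is going to see anyway.

The rest is sound as well. The tile is plain, the blinds keep direct light off, and extending the legs keeps their markings comparable. I will approve the protocol unchanged and build the garden's list from the curator's confirmed matches.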